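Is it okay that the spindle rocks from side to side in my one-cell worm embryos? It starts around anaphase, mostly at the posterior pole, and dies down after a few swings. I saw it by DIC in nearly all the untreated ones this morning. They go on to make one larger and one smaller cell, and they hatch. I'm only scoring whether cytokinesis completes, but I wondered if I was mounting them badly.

Yes, that's normal, and nothing you describe suggests bad mounting. You're seeing anaphase spindle oscillations, a standard feature of the first division in C. elegans. Dynein at the cortex pulls on the astral microtubules, with more net force at the posterior, so that pole swings more widely as the spindle shifts toward it. The same imbalance gives you the larger anterior AB cell and the smaller posterior P1 cell.

Rocking that fades after a few swings, followed by unequal division and hatching, is just what healthy controls should do. Keep your mounting method as it is, and use the same method for treated embryos, since differences in compression can affect a weakened furrow.

For scoring cytokinesis, I'd do the following:

1. Follow each embryo until the second division begins, roughly another 15 minutes at room temperature. A furrow can look closed by DIC and then regress, so stopping at first closure misses late failures.
2. Record whether the furrow never formed, ingressed and regressed, or stayed closed. This takes no extra imaging and separates early defects from late ones. A frame every 10 to 15 seconds is plenty.
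3. Focus through any doubtful embryo. Success leaves two cells with one nucleus each and a continuous boundary, whereas failure usually leaves both nuclei in a shared cytoplasm.
4. Include a few untreated embryos in each session and keep the temperature steady, around 20 to 22 °C unless your strain needs otherwise.

You would only need to revisit the mount if controls began arresting, bursting or dividing unusually slowly. In that case, use a fresh 2% agarose pad with enough buffer to prevent drying, and carry over as few bacteria as possible, because they use up oxygen.

If a treatment abolishes or exaggerates the rocking, jot that down as a hint of altered cortical pulling, but score the furrow independently. Embryos can complete cytokinesis without any rocking at all.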